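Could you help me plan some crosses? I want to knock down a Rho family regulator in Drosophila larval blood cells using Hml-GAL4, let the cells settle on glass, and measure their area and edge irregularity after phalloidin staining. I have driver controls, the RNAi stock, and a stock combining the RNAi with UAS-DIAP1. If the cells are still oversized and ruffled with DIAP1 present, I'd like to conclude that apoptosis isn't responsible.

Get hold of the UAS-DIAP1 line from which your combined stock was built, because your conclusion depends on what it does without the RNAi.

In adult fly intestinal stem cells, one DIAP1 line makes cells larger by itself, and larger cells there have more convoluted edges whether DIAP1 is present or not. That isn't established for larval blood cells, but you shouldn't presume your line is neutral. If it enlarges them too, oversized cells in your rescue could have nothing to do with the knockdown.

Begin by crossing Hml-GAL4 to four stocks: your background control, the RNAi, that DIAP1 line, and the combination. Raise them together and bleed larvae of the same stage. Keep settling time, staining and imaging the same throughout.

Look first at DIAP1 alone beside the driver control. If large cells form a greater fraction of the population, the line alters your baseline. Then compare RNAi alone with the driver control to see what the knockdown does.

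Next comes the deciding comparison, which is the combination against DIAP1 alone. If the combination is larger still, you have support for enlargement that persists under the inhibitor. If the two are equally oversized, leave the question open. The knockdown's effect could be continuing, or DIAP1 could have abolished it while enlarging the cells itself.

For ruffling, plot edge irregularity against area and compare genotypes where their sizes overlap. A size difference could otherwise masquerade as a defect or as its correction. Show the unselected cells as well, since choosing by size may hide some of what the knockdown does.

If you also count cells, read that rescue normally as long as DIAP1 alone doesn't alter the count. Order the parental DIAP1 stock now, and start the crosses once it is ready.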